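A hasty reader of fluorescence fluctuations from a cell membrane assigns every tagged receptor to the surface, and dismisses the fast flicker as blinking of the tag. Yet the microscope's focus extends into the cytoplasm, where moving receptors produce that flicker. Surface numbers are overstated unless the internal pool is fitted separately. In general, a sample thicker than its target lends the target its neighbours' contents.

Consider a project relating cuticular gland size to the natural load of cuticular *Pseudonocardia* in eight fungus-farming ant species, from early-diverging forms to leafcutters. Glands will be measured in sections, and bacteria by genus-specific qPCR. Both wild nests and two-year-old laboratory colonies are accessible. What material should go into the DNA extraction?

An intact ant is too thick a sample. Its cuticle corresponds to the membrane and its gut to the cytoplasm, for several lineages hold nearly identical *Pseudonocardia* internally. Their surface loads would be inflated, distorting the relationship with gland size. No curve fitting can split a qPCR total, so the separation must be physical.

Extract dissected propleural plates, assay guts separately, and judge traces against blanks and known field carriers. Take both new workers and foragers from several wild nests, preserving them at once. Field collection matters because captives can gain cuticular Actinobacteria absent in nature, probably nourished by those same glands, and stability in *Acromyrmex* is no guide to other genera. Use the laboratory colonies for anatomy, and take every bacterial load from field plates.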